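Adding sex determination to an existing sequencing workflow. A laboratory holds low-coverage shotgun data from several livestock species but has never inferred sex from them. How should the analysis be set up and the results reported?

Infer sex from X chromosome depth relative to the autosomes, using Y reads as a second check. This can run on existing BAMs and usually works well below 0.1× coverage.

1. Choose a chromosome-level reference for each species and check whether it includes a Y. The X ratio alone is usually sufficient if it doesn't.
2. Keep primary, nonduplicate alignments with mapping quality of at least 30. Exclude repeats, unplaced scaffolds and the pseudoautosomal region.
3. Count reads with samtools and divide by the usable length of each chromosome. Filter first if using idxstats, because it counts duplicates and poorly mapped reads.
4. Calculate X/autosome and Y/autosome ratios. In theory, male mammals have an X ratio near 0.5 with clear Y signal, and females near 1.0 with only trace Y. In poultry, females have a Z ratio near 0.5 and carry W.
5. Validate each species and reference with known animals, ideally 10 to 20 of each sex, and plot X against Y before setting limits. Below 0.6 for males and above 0.8 for females suits clusters near 0.5 and 1.0. In sheep mapped to Oar_v4.0, both sexes can run low, possibly because the assembly is incomplete, so normal ewes miss 0.8. There, start with a 95% confidence interval wholly above 0.65 for females or below 0.50 for males, and adjust to your own clusters, since filtering can move them.
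6. Downsample those animals to find the minimum read count. Until then, 100,000 filtered reads is a conservative floor.

Report the sample ID, species, reference version, usable reads, both ratios, a confidence interval from resampling genomic windows, inferred sex and agreement with records. Use four categories: female, male, ambiguous and insufficient data. State the thresholds, and keep inferred chromosomal sex separate from recorded sex.

A clear mismatch usually means a recording error or sample swap, while values between the observed clusters suggest contamination or coverage bias. Record the tissue too, since blood from cattle with an opposite-sex twin is often chimeric. Hair roots or ear tissue are better for retesting.

For a fragmented reference, SATC can identify sex-linked scaffolds from depth, provided both sexes are represented. For a few unresolved samples, a sexing PCR validated for the species is the cheapest fallback.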